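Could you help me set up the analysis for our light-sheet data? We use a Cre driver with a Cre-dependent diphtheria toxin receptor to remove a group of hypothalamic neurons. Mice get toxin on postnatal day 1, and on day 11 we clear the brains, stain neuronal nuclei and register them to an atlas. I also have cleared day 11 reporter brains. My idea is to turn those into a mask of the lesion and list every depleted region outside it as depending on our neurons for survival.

Your mask needs to come from day 1, and that change matters more than anything else in the pipeline. Although Cre alters the DNA permanently, a population can be faintly fluorescent at injection and undetectable ten days later. It takes little receptor to kill a cell, so your present mask could make directly killed neurons look like dependent ones.

1. Collect reporter brains on day 1 and survey every region you intend to count. Check antibody-stained sections too, since clearing can weaken dim signals. Include all regions with labeled cell bodies, however faint. This mask marks possible targets, and some may turn out to survive.

2. Take ablated and control brains daily from injection to day 11. Stain for dying cells, for example with cleaved caspase-3, and for gathering microglia with Iba1. Death outside the target may stay modest for several days, surge around the fifth or sixth, and be nearly over a day later. Sampling only the beginning and end would miss it.

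3. Count survivors in all regions, using matched sampling boundaries and fixed-width strips for layered structures. Report 100 × ablated count / control count, where controls are Cre-negative littermates that also received toxin. Test specificity in populations that had no label on day 1.

4. Make the hypothalamic lesion without your driver, for instance by local embryonic electroporation of the receptor if you can reach those neurons, and dose at the same age.

5. Separately ablate each unintended population that could explain your finding, leaving the hypothalamic target intact. List a region as dependent when step 4 reproduces its deficit and this step does not.

The timing above rests on sparse, noisy counts from a single driver, so let your own series establish it. Where a depleted region was itself labeled on day 1, direct killing is the leading explanation, but lost connections could also contribute.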